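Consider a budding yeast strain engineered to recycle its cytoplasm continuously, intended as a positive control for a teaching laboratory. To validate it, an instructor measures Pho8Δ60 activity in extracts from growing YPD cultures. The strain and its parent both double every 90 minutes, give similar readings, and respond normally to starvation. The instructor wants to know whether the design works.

Activated reporter is made by autophagy and diluted by growth. With flux F and doubling time T, dS/dt = F − (ln 2/T)S, so S settles at FT/ln 2. Equally fast strains thus differ by only ΔF × 2.2 hours here, against undiminished background. Starved controls lack the loss term.

To shrink that term while preserving TORC1 activity, give both strains 200 mM hydroxyurea. Compare protein-normalized readings at zero, four and eight hours, expecting only an active strain to rise. This model remains unmeasured directly, so verify slowed growth and a flat parental baseline.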